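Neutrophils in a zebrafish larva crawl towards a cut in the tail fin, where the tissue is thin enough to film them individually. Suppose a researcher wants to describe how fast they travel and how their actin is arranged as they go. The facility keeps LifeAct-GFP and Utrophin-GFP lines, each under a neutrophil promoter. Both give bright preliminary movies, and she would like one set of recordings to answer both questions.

An actin reporter binds the machinery that moves the cell, so choosing by picture quality can give the wrong speed. Drosophila pupal fat body cells illustrate this. With Lsp2-Gal4, LifeAct-GFP is the reporter to use because it does not significantly change speed. Utrophin-GFP slows the cells and visibly distorts their actin. GMA-GFP alters speed without those distortions, despite its history of use in those cells. Neither appearance nor precedent validates a reporter.

That ranking covers one cell type, stage and driver, and may partly reflect expression level. Neutrophils need their own comparison.

1. Obtain larvae with a neutrophil nuclear mCherry marker, with and without each reporter, preferably as siblings. This matters most, because it lets you measure cells whose actin is unlabelled.
2. Film about 20 larvae per genotype as a start. Match age, wound position, time since wounding and frame interval. Longer intervals miss turns and lower the apparent speed.
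3. Track the nuclei automatically in every group and correct errors. Apply one minimum track duration suited to these fast cells.
4. Divide each path length by its duration, then average within each larva.
5. Calculate bias = (mean reporter speed / mean control speed) − 1. Obtain a confidence interval by resampling whole larvae.
6. Compare that interval with the smallest effect you care about. If it allows a 15% slowdown and you study effects of that size, the reporter has not passed, even if the difference is nonsignificant.
7. Examine rapid confocal sequences for thick bundles or unusually persistent actin. Accept a line only when both its dynamics and its speed bias are satisfactory.

Repeat the procedure after changing tissue, promoter, insertion or fluorophore. Until it is done, describe any speeds as those of reporter-expressing neutrophils.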